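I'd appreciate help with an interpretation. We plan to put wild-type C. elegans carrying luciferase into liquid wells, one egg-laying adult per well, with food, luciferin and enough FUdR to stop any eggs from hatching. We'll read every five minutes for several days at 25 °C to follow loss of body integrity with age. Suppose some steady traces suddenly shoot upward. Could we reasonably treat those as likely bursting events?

Reply: You would be inferring an injury from a signal that more than one injury can produce, so it is worth asking which alternatives your animals allow. In some timing mutants grown in liquid, a steep rise appears where a molting dip should be, and marks pharyngeal cuticle that has failed to come away. Calling that bursting blames the vulva for a problem in the head.

Although the extra light in that case is unexplained, the failure itself requires a molt. Your animals are wild type and already laying eggs, so they finished their last molt before entering the wells. They have no dip to replace and no cuticle due to be shed.

Go ahead with the usual reading. Score abrupt rises provisionally as bursting, confirm extruded tissue in a few of these ageing animals and report the times, without adding head inspections for failed shedding.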